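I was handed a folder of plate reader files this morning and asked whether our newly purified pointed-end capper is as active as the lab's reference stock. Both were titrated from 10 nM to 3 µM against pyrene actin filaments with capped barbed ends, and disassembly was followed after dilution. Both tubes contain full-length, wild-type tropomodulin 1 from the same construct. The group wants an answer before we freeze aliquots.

Can I judge this from disassembly alone? With an unfamiliar capper I would hesitate, since some block growth at far lower doses than they need to slow loss. But these are two batches of tropomodulin, which does both at around 0.1 to 0.2 µM, so the existing curves will do.

I'll fit single exponentials, normalize the rates to the tropomodulin-free control, and fit r = 1 − A·c/(K + c) against concentration c. If the midpoint K and maximal inhibition A agree between batches within replicate scatter, I'll approve the new one.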